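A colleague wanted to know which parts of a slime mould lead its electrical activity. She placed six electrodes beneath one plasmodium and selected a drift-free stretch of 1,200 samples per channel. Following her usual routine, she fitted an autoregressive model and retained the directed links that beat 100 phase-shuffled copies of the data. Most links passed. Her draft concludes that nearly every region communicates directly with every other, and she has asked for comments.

Signals from living tissue can be coupled nonlinearly, and just a few such couplings can corrupt a linear network estimate far beyond the links concerned. The model may recruit other channels as stand-ins for effects it cannot express. Shuffling phases also breaks those relationships, so false links can pass the test. The draft therefore needs the following work.

1. Keep the linear analysis for comparison. Select its order by the Bayesian information criterion and form A(f) = I − Σ_m A_m exp(−2πifm/fs) from coefficient matrices A_m and sampling rate fs. Partial directed coherence (PDC) from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Retain the surrogate test.

2. Add partial mutual information on mixed embedding (PMIME), allowing lags that span all plausible delays. For each electrode, repeatedly pick the lagged variable supplying the most conditional mutual information about its future, estimated by nearest neighbours. Stop at an insignificant gain. Score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags), with I here meaning mutual information. Nonzero scores are links.

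3. Compare densities and individual edges. This matters most. If PDC is much denser and conflicts strongly with PMIME, suspect nonlinearity and trust no part of the PDC map. PMIME is preferable for nonlinear dynamics.

4. Consider whether influence is restricted to a frequency band, such as the mould's contraction rhythm. PMIME can do poorly then, while PDC handles linear band-limited coupling fairly well, so disagreement alone proves little. Coupling that is both nonlinear and band-limited should be reported as unresolved.

5. Simulate known networks matching these traces' length and spectra, with linear, quadratic and band-limited links. Tally every edge over about 100 realisations. Absent edges should appear at roughly the significance level or below.

That last check is needed because the evidence is limited and differs among laboratories. No density threshold is established, and this mould could really be densely connected.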